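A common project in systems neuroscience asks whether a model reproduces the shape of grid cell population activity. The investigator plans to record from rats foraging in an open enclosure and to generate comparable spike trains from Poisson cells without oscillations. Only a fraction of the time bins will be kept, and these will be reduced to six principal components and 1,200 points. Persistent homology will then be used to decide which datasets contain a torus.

Select time bins in two ways, and apply both to the recording and the model. Use the 15,000 most active vectors and a few random samples of equal size, process them identically, and require both H1 and H2 to match an ideal torus.

A single shared rule is not an even test. Random sampling makes the recorded torus far weaker and the Poisson torus clearer. High activity in recordings perhaps marks oscillation peaks, at which firing patterns are more regular.

Include a second model by multiplying all rates by one rectified sum of cosines that preserves mean rate. It shares the recordings' response to selection and resembles them more closely on the most active vectors.

When the ranking or verdict shifts by more than the scatter among samples, a reasonable starting point is to run the entire study under both rules, with about 20 draws and simulation runs. Report both in that event, and do not call a torus absent on one alone. When the conclusion is stable, keep one rule and record the check.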